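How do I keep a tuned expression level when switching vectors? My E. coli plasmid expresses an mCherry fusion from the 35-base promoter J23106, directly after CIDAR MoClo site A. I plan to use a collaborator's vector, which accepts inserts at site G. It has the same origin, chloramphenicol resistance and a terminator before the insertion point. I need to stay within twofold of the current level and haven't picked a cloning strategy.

Best answer. Pay attention to the seam in front of that promoter. When a functional part is smaller than the patch of DNA its enzyme contacts, copying the part exactly does not copy everything that controls it.

RNA polymerase reaches upstream of the -35 box, into your scar. That is probably why four bases can shift expression more than tenfold, as with J23100, which drops about 12.5-fold from A to E. Rankings don't transfer between promoters, so I can't give a direction for J23106 behind G. Allow for tenfold, which would undo your tuning.

If possible, carry the original junction and upstream DNA across with the promoter. Otherwise, build the G version and measure it beside your current plasmid. If it is within twofold, you're done. If not, skip designed "neutral" spacers, which are unreliable, and insert 36 random bases between G and the promoter. Screen about two 96-well plates by flow cytometry, choosing clones that match the original geometric mean instead of simply the brightest. Retest and sequence those, and keep spacer and promoter together from then on.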